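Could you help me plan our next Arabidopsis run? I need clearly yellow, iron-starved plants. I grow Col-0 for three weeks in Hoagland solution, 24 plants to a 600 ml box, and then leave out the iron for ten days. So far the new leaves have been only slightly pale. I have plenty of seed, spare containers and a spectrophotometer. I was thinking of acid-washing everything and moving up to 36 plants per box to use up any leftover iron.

Put fewer plants in each container, because adding more will probably make them greener. Iron-starved roots induce IRT1, which also admits manganese and zinc, and NRAMP1, which admits manganese. The accumulation of these metals appears to cause part of the yellowing, and crowded plants each get less of them.

1. Work out each metal's supply per plant as concentration × volume ÷ plant number. Your plants have 25 ml each, so they receive one sixteenth of the supply of a lone plant in 400 ml.
2. Move to one plant per 400 ml, and add containers for replication. If space is short, 100 ml per plant should still give clear symptoms.
3. Leave out iron alone. Keep manganese and zinc at normal Hoagland strength, and provide enough sulphate, since sulphur starvation can also weaken chlorosis.
4. Change all solutions on one schedule. The effect of renewal is untested, but skipping changes to exhaust iron could exhaust manganese and zinc too.
5. Give iron-supplied controls, and any genotypes you add later, the same volume per plant.
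6. After ten days, punch discs from young leaves formed during treatment and extract them in pure acetone in the dark. Read absorbance (A) at 661.6 and 644.8 nm. Total chlorophyll in µg/ml is 7.05 × A661.6 + 18.09 × A644.8. Multiply by extract volume and divide by total disc area.
7. If yellowing remains weak, recheck the density and measure leaf manganese, zinc and iron before hunting for contamination. Greener leaves do not necessarily hold more iron.

The evidence is limited to one accession under short days, and other effects of crowding may contribute. Begin with a pilot at 25, 100 and 400 ml per plant, and choose by measured chlorophyll. Whether larger volumes help further is unknown.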